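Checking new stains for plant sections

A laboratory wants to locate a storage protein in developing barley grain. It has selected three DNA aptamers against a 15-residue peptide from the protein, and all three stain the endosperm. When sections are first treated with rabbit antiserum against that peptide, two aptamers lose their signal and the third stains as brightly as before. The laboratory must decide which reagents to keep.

Discarding the third as off-target could waste a good reagent. Fifteen residues can hold two epitopes, and even polyclonal antibodies may occupy only one.

Capture the antiserum's antibodies on protein A beads, load half with peptide, and wash. Add aptamer to both halves, wash, elute, and quantify by real-time PCR. Peptide-dependent recovery of the third aptamer, with a blocked aptamer near background, supports a second epitope. Then stain grain with aptamer pre-mixed with a 50-fold molar excess of recombinant target. Keep it if this signal also falls while an unrelated aptamer's staining holds.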